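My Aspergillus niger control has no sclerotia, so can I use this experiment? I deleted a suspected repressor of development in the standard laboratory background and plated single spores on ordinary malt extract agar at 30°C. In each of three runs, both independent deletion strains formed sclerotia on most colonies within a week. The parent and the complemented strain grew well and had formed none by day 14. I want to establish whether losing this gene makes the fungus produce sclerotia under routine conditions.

A hasty verdict would throw out the experiment because the parent scored zero, and that would discard a clear result.

A bare parent is a problem when you are looking for reduced sclerotium formation. The laboratory strain normally makes essentially none, so a defective mutant looks identical until you induce the parent, for instance on malt extract agar with 1% Triton X-100. Your deletion strains, however, make sclerotia on plain agar. You are measuring a gain, and the parent's zero is exactly the baseline you need.

Carry on with these plates. For each one, report the fraction of colonies bearing sclerotia and the number of sclerotia per well-separated colony. Check that colony densities were similar, compare strains on the same day within each run, and show all three runs. Give absolute differences, since a fold change over zero is undefined.

With two independent deletions agreeing and complementation reversing the effect, you have good evidence that the gene restrains sclerotium formation under these conditions. Whether those sclerotia are fertile is a separate question.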